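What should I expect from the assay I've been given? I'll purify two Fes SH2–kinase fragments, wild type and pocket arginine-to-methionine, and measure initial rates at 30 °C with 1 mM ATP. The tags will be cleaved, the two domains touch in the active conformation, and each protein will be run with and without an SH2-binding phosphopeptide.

The tidy prediction is that the mutant will behave like wild type without peptide. But that assumes I can edit one working surface of a small structure and leave another untouched. Surfaces that share a framework can fail together, making the targeted one seem more important than it is. I remember that swapping paired bases in a riboswitch's stop hairpin, to eliminate a competing RNA shape, can make the hairpin itself leaky. Nobody knows why.

My unintended casualty would be the contact that activates the kinase. The mutant should ignore peptide, but it might also fall below unstimulated wild type. If I called its rate the unbound rate, I'd overestimate what ligand contributes. I can't predict the size of that gap, which may be zero.

What is known is that this substitution can leave the SH2 domain folded while perturbing interface residues in the absence of ligand. I'll therefore make both SH2 domains with ¹⁵N and compare ligand-free ¹H-¹⁵N HSQC spectra in matched conditions, residue by residue. Peaks that vanish or move well beyond background go onto the active structure. If they include the contact, I'll estimate ligand's contribution only from wild type with and without peptide.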